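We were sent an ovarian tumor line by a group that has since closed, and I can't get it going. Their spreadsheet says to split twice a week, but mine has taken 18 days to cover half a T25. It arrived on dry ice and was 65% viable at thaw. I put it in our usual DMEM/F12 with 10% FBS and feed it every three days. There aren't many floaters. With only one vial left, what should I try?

I suspect the medium is missing something the original lab used, with sparse seeding after a rough thaw making things worse. Few floaters suggests slow division, so keep the last vial in liquid nitrogen and work on the growing flask.

Look for the recipe in Cellosaurus, the group's papers or theses, or ask a former member. Some ovarian lines need insulin, EGF or hydrocortisone, or were established in MCDB 105/Medium 199 or OCMI.

Meanwhile, gently replate into four wells of a 12-well plate, which will crowd them more. Keep one in your current medium, give one 20% FBS from another lot, give one 10 µg/mL insulin, 10 ng/mL EGF and 0.5 µg/mL hydrocortisone, and put one in the original recipe or 1:1 MCDB 105/Medium 199 with 15% FBS. Change half the medium at each feed, split only 1:2, and compare over a week or two. If all improve, density was the problem.

Test the spent medium for mycoplasma now, since it can stall growth without cloudiness. Large, flat cells that never divide suggest senescence, in which case I'd seek an earlier passage from former collaborators.

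Once something works, freeze stocks and get an STR profile. If you need the last vial, thaw it into one well of a six-well plate in your best medium, with 10 µM Y-27632 for the first two days.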